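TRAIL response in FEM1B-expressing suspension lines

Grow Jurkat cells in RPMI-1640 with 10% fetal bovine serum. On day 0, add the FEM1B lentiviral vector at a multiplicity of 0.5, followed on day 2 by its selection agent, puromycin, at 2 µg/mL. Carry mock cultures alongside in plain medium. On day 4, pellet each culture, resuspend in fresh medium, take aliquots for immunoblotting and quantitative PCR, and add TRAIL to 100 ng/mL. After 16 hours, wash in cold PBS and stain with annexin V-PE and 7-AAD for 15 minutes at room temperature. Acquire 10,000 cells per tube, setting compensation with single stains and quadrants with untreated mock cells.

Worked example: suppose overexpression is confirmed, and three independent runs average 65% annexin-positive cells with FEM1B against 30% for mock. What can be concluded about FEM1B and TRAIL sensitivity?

The obvious reading is that FEM1B sensitises Jurkat cells to TRAIL, adding 35 percentage points of apoptosis. That requires both cultures to have been similarly healthy when TRAIL was added.

Could making the FEM1B cultures have killed cells already? The vector or overexpression might kill some, but selection will kill many. At a multiplicity of 0.5, only about 40% of cells are transduced, leaving about 60% to die in puromycin from day 2. In a suspension culture, pelleting on day 4 collects many of these dead and dying cells along with the living, and they will stain with annexin. The mock cultures faced neither virus nor drug.

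Growth of the survivors will dilute this background, but it can easily remain large enough. As a rough illustration, if half the cells were already dead and the rest responded exactly like mock, the reading would be 50% + (30% × 50%) = 65%. Three runs would repeat the same bias, and confirming overexpression does not remove it.

To separate the explanations, compare FEM1B with an empty vector transduced and selected identically. Finish selection, remove dead cells or let the cultures recover to high viability, then measure each with and without TRAIL, correcting for its own baseline.

As it stands, the result shows more death in the transduced, selected cultures, but does not establish that FEM1B changes TRAIL sensitivity.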